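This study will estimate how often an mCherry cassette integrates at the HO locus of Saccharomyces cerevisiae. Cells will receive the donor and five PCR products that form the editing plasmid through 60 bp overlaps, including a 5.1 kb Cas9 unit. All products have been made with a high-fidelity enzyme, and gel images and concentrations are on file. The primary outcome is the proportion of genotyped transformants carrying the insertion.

Before transformation, each purified, diluted fragment will be re-amplified with approximately 20-nucleotide primers matching its outermost bases, never the tailed primers. Gels cannot exclude missing overlaps, which would lower the outcome by yielding colonies without Cas9. Water and an assembled plasmid will serve as controls. Any fragment that fails while the plasmid amplifies will be remade from original template with another polymerase, even one of lower fidelity, and retested. Because supporting evidence is limited and passing fragments may be only partly intact, plasmid junctions will be checked in unedited colonies.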